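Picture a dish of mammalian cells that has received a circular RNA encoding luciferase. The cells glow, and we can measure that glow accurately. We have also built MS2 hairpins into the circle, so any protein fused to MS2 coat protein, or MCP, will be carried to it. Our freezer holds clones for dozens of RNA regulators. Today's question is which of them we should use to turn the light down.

Many of you have already crossed out the deadenylation and decapping factors, because a circle has no tail or cap. You have just discarded two excellent repressors. Tethered CNOT7 or DCP1A can take away more than nine tenths of a synthetic circle's output. YTHDF2, the circle-decay factor you probably kept, takes away less than half on plasmid-derived circles. Those formats differ, so treat the gap as approximate.

Why does the reasoning fail? An enzyme's substrate is a poor guide to what it does when tethered. CNOT7 still represses with its active site disabled. DCP2, which actually removes caps, does not appear to repress plasmid reporters, so even partners in one complex are not interchangeable. The successful proteins may recruit other machinery, but that remains unproven. We therefore choose by measured activity.

First, fuse CNOT7 and DCP1A separately to MCP, and use Flag-MCP as your neutral control. Deliver them as capped, tailed mRNAs.

Second, treat your hairpin-bearing firefly circle and a hairpin-free Renilla circle with RNase R, and inspect them by electrophoresis, because digestion only enriches circles. Plasmids would leave open effects on splicing or the linear precursor.

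Third, seed 20,000 cells per well in a 96-well plate. The next day, transfect 100 ng per well of effector, target and reference at 6:1:1.

Fourth, at 48 hours, divide firefly/Renilla with the effector by firefly/Renilla with Flag-MCP. Expect about 0.1 or less. Confirm that raw Renilla holds steady and that repression needs the hairpins.

Fifth, run junction-spanning RT-qPCR before you say the circle was degraded. Unchanged RNA suggests translational repression, although RNA trapped in endosomes can hide decay. Inactive CNOT7, the D40A mutant, tests dependence on catalysis and is never a negative control.

Finally, establish onset and the lowest effective dose yourselves. The evidence is narrow, and your cells, IRES or hairpin position may matter.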